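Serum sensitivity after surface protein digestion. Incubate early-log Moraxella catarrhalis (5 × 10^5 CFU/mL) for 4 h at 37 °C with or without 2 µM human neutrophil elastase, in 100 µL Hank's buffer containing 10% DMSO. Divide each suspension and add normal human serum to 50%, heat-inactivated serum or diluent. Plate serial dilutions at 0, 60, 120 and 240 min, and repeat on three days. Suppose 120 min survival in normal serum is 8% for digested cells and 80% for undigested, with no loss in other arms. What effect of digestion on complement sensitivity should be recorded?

Digested cells survive fully in diluent and heat-inactivated serum, so elastase treatment is not itself lethal, and the killing requires a heat-labile serum activity, as expected for complement. Both suspensions receive the same DMSO and incubation, so these cannot alone account for the difference.

Because there is no wash, elastase is carried into the serum, where it could in principle cleave complement proteins. However, mixing lowers it to about 1 µM, while 50% serum supplies roughly 10-20 µM alpha-1 antitrypsin, which inhibits it rapidly. Any destruction of complement would also tend to improve survival in the digested arm. Carryover therefore does not explain the extra killing.

Record that elastase digestion increases the complement sensitivity of M. catarrhalis, reducing survival after 120 min in 50% normal human serum from 80% to 8%, a tenfold (1 log10) decrease relative to undigested cells.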